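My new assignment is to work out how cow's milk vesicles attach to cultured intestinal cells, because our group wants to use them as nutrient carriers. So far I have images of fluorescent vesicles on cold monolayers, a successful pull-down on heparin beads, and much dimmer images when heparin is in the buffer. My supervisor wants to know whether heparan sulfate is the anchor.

I cannot infer that from heparin, which can bind and block vesicles even when native heparan sulfate hinders attachment. With fibroblasts and their vesicles, clearing it from either side can double binding or more. I will therefore treat cells and vesicles separately with heparinases, verify removal, and compare each with its mock at 4°C. Crucially, I will choose exposure on a digested pilot, keeping 0.1 to 5 times control linear. A loss suggests an anchor, and a gain suggests a barrier. Reports conflict across systems, so milk vesicles need their own test.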